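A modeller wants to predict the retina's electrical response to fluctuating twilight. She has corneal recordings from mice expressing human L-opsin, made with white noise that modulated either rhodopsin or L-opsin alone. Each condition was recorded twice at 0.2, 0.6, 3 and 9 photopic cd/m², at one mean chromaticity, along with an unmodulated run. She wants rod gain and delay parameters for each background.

Start with the stimulus. Let s(t) be the contrast in excitation of the modulated pigment. To a linear approximation, the voltage is

v(t) = Σ h(τ)s(t − τ) + n(t),

where the sum runs over lags τ, h is the impulse response and n is unrelated noise. Multiplying by the delayed stimulus and averaging suppresses n, giving

k(τ) = mean[v(t)s(t − τ)] / var(s).

This estimates h, smoothed by the limited stimulus bandwidth. Replacing s with −s negates k, so a counterphase LED cannot stand in for pigment excitation. Compute k for every run, treating the unmodulated ones identically to estimate noise.

Isolation determines which pigment is modulated, but h includes the downstream circuitry, so nothing fixes its sign. As a working description, write

k_rh(τ) ≈ aR(τ) + bL(τ).

R is the dimmest rod response, with a trough N1 near 32 ms, a peak P1 near 60 ms and a trough N2 at 105 to 140 ms. L is the L-opsin response at the background being examined. In dim light the first term dominates. At about 2.5 to 10 cd/m², it can fade while b approaches −1, leaving an almost full-sized inverted cone waveform. A trough search then returns the inverted cone peak near 40 ms as N1, corrupting both gain and delay.

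Classification must therefore precede measurement:

1. Confirm that k_rh exceeds the noise, and correlate its repeats point by point. Agreement may vanish near 2.5 cd/m².
2. Overlay it on R and −L, and calculate signed correlations with both. Squaring would make L and −L indistinguishable.
3. Derive rod parameters only from levels resembling R. Measure N1 and N2 from the mean of the first 6 ms, P1 from N1, and delays from zero lag.
4. Present levels resembling −L separately, keeping their sign. Zeros would misrepresent a large response.

This description establishes no mechanism, and findings differ among laboratories. Use your own overlays to test for the reversal and locate it.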